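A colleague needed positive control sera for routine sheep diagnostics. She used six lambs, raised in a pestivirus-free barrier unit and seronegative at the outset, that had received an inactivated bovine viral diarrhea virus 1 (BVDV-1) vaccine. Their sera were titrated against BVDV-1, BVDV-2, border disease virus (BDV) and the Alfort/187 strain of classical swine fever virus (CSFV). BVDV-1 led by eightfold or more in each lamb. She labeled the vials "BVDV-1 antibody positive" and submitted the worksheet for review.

The labels are correct, and the panel was sufficient for this job.

A lone CSFV strain deserves a second look when sheep have met an unidentified pestivirus. Animals infected with a CSFV-related ovine virus may barely neutralize genotype 1 strains such as Alfort/187 while reacting strongly with genotype 2. Their modest cross-reaction with BDV then becomes the highest value on the sheet and is mistaken for the answer. Field sera of that kind need genotype 2 strains, and ideally the ovine virus, from the start.

These lambs, however, began without antibodies, lived behind a barrier and received one known antigen. There is no unidentified infection for the panel to miss, and further CSFV strains would not change what the sera were raised against.

Finish with the ordinary checks. Confirm that the assay controls passed and that each titration reached its endpoint. Then divide each lamb's BVDV-1 titer by its next highest titer. All six ratios exceed the conventional threshold of four, so record the cross-reacting titers on the batch sheet and release the vials.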